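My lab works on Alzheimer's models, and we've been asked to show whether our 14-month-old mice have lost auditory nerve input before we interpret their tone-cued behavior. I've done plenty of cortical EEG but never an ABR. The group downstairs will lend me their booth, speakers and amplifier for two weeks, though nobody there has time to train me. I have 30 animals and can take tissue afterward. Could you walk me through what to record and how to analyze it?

I'd record ABR thresholds and wave 1 amplitude, then count cochlear synapses, since nerve input can fall without thresholds changing. Compare with age-matched wild-type littermates, because backgrounds such as C57BL/6J lose hearing anyway.

Get the owners' calibration and saved protocol, and spend two days practicing on young mice. Then run four or five animals daily, mixing genotypes, after behavioral testing. Use ketamine/xylazine (typically 100/10 mg/kg intraperitoneally) and maintain 37°C. Place needles at the vertex, below the tested ear and at the rump (ground).

Present 5 ms tone pips at 8, 16 and 32 kHz plus your cue frequency, about 21 per second, alternating polarity, from 10 to 90 dB SPL in 5 dB steps. Sample at 25 kHz or more, filter at 300 to 3000 Hz and average 512 sweeps. One run with the sound blocked will expose artifacts.

Working blind, score threshold as the lowest reproducible response. Measure wave 1, near 1.5 ms, from peak to following trough, and compare amplitudes at each level, treating each mouse as one replicate. Start with 60 dB SPL as your main comparison, since amplitude there tends to track broad, age-related synapse loss better than amplitude at 80 dB or growth slope, perhaps because loud tones recruit distant cochlear regions. The best level may differ in your strain, so check that wave 1 is measurable in your worst ears, adding sweeps before raising the level. Smaller amplitudes with normal thresholds suggest neural loss. If thresholds are raised, otoacoustic emissions help identify outer hair cell damage.

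Fix cochleae promptly in 4% paraformaldehyde for about an hour, decalcify in EDTA, and stain for CtBP2, GluA2 and myosin VIIa to count paired puncta per inner hair cell. Above all, check that your cue was comfortably above each mouse's threshold.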